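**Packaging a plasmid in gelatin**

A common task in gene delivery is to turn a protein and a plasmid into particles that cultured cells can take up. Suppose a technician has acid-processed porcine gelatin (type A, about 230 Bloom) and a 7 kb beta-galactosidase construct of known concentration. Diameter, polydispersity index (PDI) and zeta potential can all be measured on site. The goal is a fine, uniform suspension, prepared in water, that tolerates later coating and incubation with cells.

Bring the dissolved gelatin down to about 37 °C before introducing any DNA. Using it hot seems sensible because the chains are flexible, but particles formed at 55 °C are typically more than twice as wide and far more variable. Mixing at 23 °C also outperforms hot mixing, and the further benefit of 37 °C is less well established.

1. Dissolve gelatin at 55 °C in purified water of approximately pH 6. Salt is not needed.
2. Prepare a series using the relation gelatin concentration = mass ratio × DNA concentration. With plasmid at 100 µg/mL, a 70:1 ratio requires 7 mg/mL. Span 20:1 to 100:1.
3. Equilibrate all gelatin and plasmid solutions at 37 °C.
4. Deliver the plasmid into an equal volume of gelatin and vortex for one minute at maximum speed.
5. Measure diameter, PDI and zeta potential for every mixture. Adopt a ratio lying just to either side of neutrality, with a diameter of 150–200 nm and a PDI of about 0.2. Interpolation is unsafe because two satisfactory ratios may flank a neutral one that aggregates heavily.
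6. Before coating or exposure to medium, hold the particles at 55 °C for 30 minutes and then at 0 °C for 5 minutes, completing four cycles in all.

The temperature that harms assembly thus becomes useful afterward. Cycling is believed to gel complexes that are already compact, and it avoids reagents that could link covalently to the plasmid. To verify the benefit, incubate treated and untreated portions in medium for four hours at 37 °C, and divide each final nanoparticle tracking count by its starting count.

This guidance rests on a single gelatin, with the temperature effect established only at 100:1 and cycling only at 30:1. Other gelatins or buffers require fresh temperature and ratio screens, and the conclusions may not extend to desolvation or salt-driven preparations.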